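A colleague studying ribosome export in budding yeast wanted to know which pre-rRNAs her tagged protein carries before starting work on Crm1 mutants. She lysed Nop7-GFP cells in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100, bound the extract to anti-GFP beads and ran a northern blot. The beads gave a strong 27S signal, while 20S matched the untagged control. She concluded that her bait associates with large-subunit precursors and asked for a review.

Her conclusion is sound, and she should keep her buffer.

A missing pre-rRNA deserves suspicion when the protein being pulled down is the exportin Crm1. Tris/acetate/magnesium/Triton conditions can leave that bait on the beads with none of its pre-ribosomes, including its known cargoes. Such experiments call for a phosphate/NaCl buffer containing EDTA, fluoride, vanadate and 0.2% NP-40.

Here the bait is Nop7, an ordinary pre-60S assembly factor, and nothing being measured depends on an exportin staying bound. The strong 27S signal shows that the expected association survived the washes. Background 20S is also expected, because that RNA belongs to the small-subunit pathway. Changing to an EDTA buffer would remove magnesium that helps hold her particles together.

She can finish in the usual way. She should check bait recovery by western blot on a fifth of the beads, extract RNA from the remainder, and compare each species with its input and the untagged sample in independent cultures. She can then report that Nop7 associates with 27S-containing particles.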